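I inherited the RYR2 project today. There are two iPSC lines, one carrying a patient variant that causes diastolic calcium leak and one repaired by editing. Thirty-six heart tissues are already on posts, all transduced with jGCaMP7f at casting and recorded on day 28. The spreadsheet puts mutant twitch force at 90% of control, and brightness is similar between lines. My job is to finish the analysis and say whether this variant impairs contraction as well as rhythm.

Before anything else, I need force from tissues without jGCaMP7f. Four weeks of Ca²⁺ buffering might ease the mutant's damage while costing the control some strength. Similar brightness cannot exclude that, so I will label the existing 10% deficit as sensor-conditional and possibly much too small.

I will split fresh batches of each line into untransduced, empty-vector and sensor arms, eight tissues apiece, matching viral dose, age, pacing and external Ca²⁺. With R as mean mutant force over mean control force, my answer is 1 − R in untransduced tissues.

Empty vector against untransduced will reveal transduction effects. If R(sensor) / R(empty vector) exceeds one, that suggests masking, and its interval will come from the genotype-by-vector term on log force, allowing for batch. Absolute forces will tell me which line moved. I will also check transients, including time to 80% decay, in sensor-free cells briefly loaded with Fura-2.

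The precedent is limited to one phospholamban background, so I cannot assume that RYR2 behaves the same way or borrow a correction factor.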